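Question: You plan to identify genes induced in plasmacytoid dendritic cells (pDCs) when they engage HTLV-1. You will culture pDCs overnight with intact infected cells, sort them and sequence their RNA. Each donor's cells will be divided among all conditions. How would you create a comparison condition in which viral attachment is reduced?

Model answer: Donor variation is the usual concern, but every donor supplies every condition, so comparisons are paired.

More important is that the thing to be blocked lies within a surface matrix. Dissolved competitors may fail to penetrate such a layer, and multivalent ones may act as glue.

Heparin is tempting because HTLV-1 attaches to heparan sulfate, yet it probably joins the viral matrix to the pDC while leaving buried virions untouched. The supposedly blocked sample would be the more stimulated one, and induced genes could be read as repressed.

Although evidence is sparse, expect 50 U/mL heparin to increase pDC contacts and interferon with intact infected cells, without measurably altering transmission. Choose the envelope's receptor-binding domain instead, since it reduces binding and sensing in co-culture. Before sequencing, count conjugates at 4–5 hours and confirm that interferon falls at 20–24 hours, because a transmission assay cannot substitute for either measurement.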